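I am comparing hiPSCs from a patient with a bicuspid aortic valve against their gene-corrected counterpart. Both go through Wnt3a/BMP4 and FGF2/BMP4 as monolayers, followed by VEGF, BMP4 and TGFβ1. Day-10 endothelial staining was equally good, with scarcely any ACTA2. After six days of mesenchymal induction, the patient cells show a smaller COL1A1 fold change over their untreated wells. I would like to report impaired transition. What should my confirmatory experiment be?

Establish what the untreated wells did. Cells specified your way can lose endothelial identity by day 16 with no inducer, probably because BMP4 and TGFβ1 already encourage that change. If the patient line drifts further, its fold change will look smaller, and matching day-10 stains cannot exclude this.

Differentiate both lines afresh. On day 4, transfer progenitors to Matrigel at 100,000 cells/cm², using E6 with 100 ng/mL VEGF-165 as the sole specification factor. Include 10 µM Y27632 for the first 24 hours and feed every second day. At day 10, harvest a baseline and divide the remaining wells. Half stay in 100 ng/mL VEGF, and half change to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

On day 16, require each line's untreated cells to preserve cobblestone shape, PECAM1 and nuclear NFATC1, with COL1A1, POSTN, CDH2 and TWIST1 near baseline. If sequenced, they should cluster with day-10 samples. Only then compare genotypes. This recipe has narrow support and labs disagree about stability, so it needs to pass in both of your lines.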